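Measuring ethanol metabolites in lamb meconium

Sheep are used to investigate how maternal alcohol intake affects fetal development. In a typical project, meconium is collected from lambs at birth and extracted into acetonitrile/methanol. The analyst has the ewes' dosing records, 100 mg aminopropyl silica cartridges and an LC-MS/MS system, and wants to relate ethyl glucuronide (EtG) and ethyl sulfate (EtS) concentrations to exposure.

Methanolic ammonia releases meconium interferences with both metabolites, so elute the loaded, methanol-rinsed and dried cartridge in 1 mL stages. Begin with 5:95 ammonium hydroxide (25%)/acetonitrile, which yields EtS but leaves EtG and impurities adsorbed. Then remove impurities with 1% formic acid in methanol, rinse with methanol and dry. Raising the acid to 3% yields EtG. Evaporate the two products separately. These conditions need their own optimization for sheep material. Measure each fraction from spiked lamb meconium, and reduce the acid wash if it carries EtG.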